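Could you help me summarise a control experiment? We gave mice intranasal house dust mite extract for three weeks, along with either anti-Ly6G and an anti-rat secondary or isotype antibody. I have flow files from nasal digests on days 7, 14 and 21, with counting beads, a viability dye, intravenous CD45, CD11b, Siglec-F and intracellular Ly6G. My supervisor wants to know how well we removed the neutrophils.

One overall percentage could suggest weak depletion when a subset has almost vanished. This regimen can suppress nasal Siglec-F+ neutrophils more consistently than Siglec-F− ones.

Split your live, extravascular CD11b+ intracellular-Ly6G+ cells by Siglec-F. For each subset on each day, calculate 100 × (1 − mean treated count / mean same-day isotype count), with a confidence interval. Show both beside the total, since your experiment tested the loss of only those cells that fell. Evidence for this pattern is limited and mixed, so check whether your two curves actually diverge.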